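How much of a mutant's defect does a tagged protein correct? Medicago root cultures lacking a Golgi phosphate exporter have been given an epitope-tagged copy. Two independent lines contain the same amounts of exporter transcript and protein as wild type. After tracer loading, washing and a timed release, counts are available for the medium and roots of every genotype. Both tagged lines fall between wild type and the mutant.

A quick score would understate rescue if the exporter were strongly overexpressed, since stray surface protein probably adds its own efflux. To see whether that matters, write fractional efflux as

F = medium counts / total counts = B + S + P,

where B is the wild-type baseline, S is excess secretion and P is surface release caused by overexpression. These lines have wild-type abundance, so P drops out and S = F − B. The usual score follows:

Fraction corrected = (F of mutant − F of line) / (F of mutant − B).

Report the intermediate values as partial complementation.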